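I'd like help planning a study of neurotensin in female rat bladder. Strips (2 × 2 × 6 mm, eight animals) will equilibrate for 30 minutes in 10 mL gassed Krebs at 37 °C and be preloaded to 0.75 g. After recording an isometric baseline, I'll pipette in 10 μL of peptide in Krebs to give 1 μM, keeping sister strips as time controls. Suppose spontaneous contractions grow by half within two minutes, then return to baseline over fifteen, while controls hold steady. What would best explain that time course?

I picture a muscle cell in this strip: cut out, warmed, stretched and settling into a rhythm. The centre of a 2 mm strip may be short of oxygen, so could it simply be tiring? Its sister faces the same conditions and holds steady, and a modest rise in activity that returns neatly to baseline looks little like exhaustion. The addition itself, a thousandth of the bath volume, barely disturbs it.

Then neurotensin arrives. Over a minute or two it diffuses inward and binds its receptors, most plausibly NTS1, raising calcium and strengthening contractions. At 1 μM, well above that receptor's nanomolar affinity, accessible receptors stay heavily occupied. Within minutes they are phosphorylated, bind arrestin and are internalised, so the cell gradually stops responding.

But might the peptide have disappeared instead? Tissue peptidases do cleave neurotensin. However, roughly 24 mg of tissue faces 10 nmol in 10 mL, and ending the response would probably require losing over 90% of it. Diffusion to such a small surface would, as a rough estimate, clear only a few percent in fifteen minutes. Breakdown could limit penetration into the core, but the outer cells are continually resupplied.

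My best explanation is therefore receptor-mediated excitation followed by desensitisation, with active peptide still in the bath. To confirm it, I would add a second dose at fifteen minutes without washing, expecting little response while carbachol still works. The used bath fluid should still excite a fresh strip.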